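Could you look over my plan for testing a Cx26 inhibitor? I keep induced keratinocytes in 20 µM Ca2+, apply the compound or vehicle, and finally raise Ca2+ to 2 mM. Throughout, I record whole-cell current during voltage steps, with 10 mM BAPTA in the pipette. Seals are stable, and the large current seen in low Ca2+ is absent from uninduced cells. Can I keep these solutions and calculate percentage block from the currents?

Yes, keep them. A 20 µM bath can cost sensitivity when the readout is integrated Ca2+ fluorescence after add-back, because it can suppress the late cellular wave that provides most of that signal. Your electrode measures channel current directly, with cytosolic Ca2+ buffered, so you have no such wave to protect.

At a fixed voltage, subtract the residual current in 2 mM Ca2+ from the currents before and after treatment. Using those corrected values, calculate block as 100 × (1 − after/before). Analyze the vehicle recordings identically to account for rundown.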